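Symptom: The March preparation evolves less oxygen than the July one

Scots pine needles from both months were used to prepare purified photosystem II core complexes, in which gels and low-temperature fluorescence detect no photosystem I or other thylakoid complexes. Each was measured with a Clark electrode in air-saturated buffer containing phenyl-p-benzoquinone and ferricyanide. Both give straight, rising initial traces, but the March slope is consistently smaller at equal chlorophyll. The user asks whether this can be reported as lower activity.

Yes, provided the routine checks pass. A low spring reading is suspect when the sample consists of whole pine thylakoids. Those membranes consume oxygen in the light, apparently around photosystem I, and do so more strongly after cold acclimation. They have to be purged with nitrogen before and just after addition to the chamber.

Here the samples are purified PSII cores. The machinery associated with that uptake has been removed, so there is no reason to purge, and the slopes can be read normally.

1. Confirm that both preparations were measured at the same temperature, with a valid calibration, fresh acceptors and saturating light.
2. Subtract the dark drift from each initial slope.
3. Calculate µmol O₂/mg chlorophyll/hour as slope (nmol/mL/min) × chamber volume (mL) × 60 ÷ chlorophyll (µg).
4. Compare independent preparations from each month, since purification itself can damage water oxidation.

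If the difference holds, report that the March cores have lower oxygen-evolving activity per unit chlorophyll. State that the result describes the isolated complexes.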